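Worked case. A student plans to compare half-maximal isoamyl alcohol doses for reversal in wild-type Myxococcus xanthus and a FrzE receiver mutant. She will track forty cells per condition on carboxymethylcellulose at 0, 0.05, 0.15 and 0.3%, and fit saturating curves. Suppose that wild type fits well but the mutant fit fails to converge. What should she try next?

The fitted equation assumes that output can only rise and level off, even after a regulator has been removed. A frequency of switching carries no such guarantee. When inhibition is lost and input is strong, further signal may suppress the very events being counted.

Her mutant lacks an inhibitory function, and her upper two doses both saturate wild type. Its reversals will be frequent at the lower doses and scarce at the upper ones. Discarding the scarce counts would erase a real phenotype, while forcing the fit would suggest a feeble pathway.

The receiver mutant's curve crosses the wild-type curve instead of joining its plateau, probably because of over-signaling. She should abandon the saturating fit for this strain, add points at 0.06, 0.075, 0.09 and 0.12%, and run a kinase null to define the floor. She can then report the crossover and compare strains on either side.

Next she should weaken the pathway by deleting the amplifier FrzZ. Too little signal predicts no improvement. In this system, the deletion restores high-dose reversals to the moderate level of a FrzZ single mutant, which she should include for comparison.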